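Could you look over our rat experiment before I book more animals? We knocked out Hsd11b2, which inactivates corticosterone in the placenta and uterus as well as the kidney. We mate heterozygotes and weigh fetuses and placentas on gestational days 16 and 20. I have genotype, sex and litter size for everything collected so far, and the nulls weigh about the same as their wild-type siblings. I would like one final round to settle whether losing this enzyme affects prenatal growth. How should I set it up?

Run wild-type × wild-type matings alongside fresh intercrosses at both ages, using breeders from your colony matched for age and parity. Every fetus you have weighed had a heterozygous mother and potentially mutant neighbors. If that changes corticosterone exposure and slows the whole litter, siblings can match while all are undersized.

Keep four groups: the three intercross genotypes and the offspring of wild-type parents. Never merge the two sets of wild types.

At each age separately, fit weight against cross, genotype, sex and litter size, with a random litter effect. Null minus wild-type sibling estimates the fetal genotype effect. Wild-type sibling minus offspring of wild-type parents estimates the shared effect. Add them for the total departure from normal.

Dams are your replicates between crosses, so use your existing between-litter variance to decide how many to book.

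If the wild-type groups agree within a narrow confidence interval, sibling controls suffice. If they differ, check mating times and litter sizes, then report both baselines. Evidence for such masking comes from one mouse gene on one background, so your rats may behave differently.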